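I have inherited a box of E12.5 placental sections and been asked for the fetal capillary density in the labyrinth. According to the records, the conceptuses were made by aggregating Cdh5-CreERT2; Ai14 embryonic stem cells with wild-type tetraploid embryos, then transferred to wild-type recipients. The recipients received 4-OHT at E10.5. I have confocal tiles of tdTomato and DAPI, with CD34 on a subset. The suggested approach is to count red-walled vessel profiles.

I first need to work out which cells could turn red. In a naturally bred conceptus, trophoblast carries both alleles, and this pulse labels SynT-I and sinusoidal giant cells. Red walls then surround maternal spaces as well as fetal ones.

These placentas, however, get their trophoblast from the wild-type tetraploid embryos. That trophoblast has neither Cre nor Ai14, so it cannot make tdTomato even if it expresses Cdh5. The stem cells supply the embryo and extraembryonic mesoderm, including the labyrinth's fetal endothelium. I can therefore read a red-walled lumen as a fetal vessel, and the suggested count is sound.

I will outline the labyrinth, sample fields systematically, and apply one threshold throughout. I will count red-walled profiles, ignore loose red blood-lineage cells inside them, and divide by the labyrinth area sampled. The CD34 subset gives me the routine efficiency check, which is double-positive profiles divided by all CD34-positive profiles. Then I will average the fields for each placenta and report density with that efficiency beside it.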